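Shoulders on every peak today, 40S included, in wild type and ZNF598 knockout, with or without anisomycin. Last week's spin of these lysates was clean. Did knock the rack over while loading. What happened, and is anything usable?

The knock almost certainly disturbed the gradients or mixed the sample into the top of the sucrose. Material that starts at two depths gives every peak a shoulder, and the same defect in all conditions, from previously clean lysates, points away from biology.

- The remaining lysates should be fine if they stayed cold or frozen. Rerun them on fresh gradients, ideally from unthawed aliquots.
- Today's traces can show gross changes in polysome content, but don't quantify subunits, disomes or halfmers, since the artefact mimics halfmers.
- The fractions will do for antibody tests or broad pools of free versus ribosome-bound material, but not for assigning a protein to a particular peak.

For the rerun, clear the lysates for 10 minutes at about 16,000 g in the cold, layer 200 to 300 µl slowly against the wall, and use a heavy or clamped rack. Pour a spare gradient so that you can replace any that gets bumped.

If lysate is scarce, try one sample first. Should the shoulders persist on an undisturbed gradient, check the fractionator for bubbles, leaks or uneven flow, then remake the sucrose solutions with the correct magnesium concentration. Only if a fresh lysate runs cleanly alongside a shouldered old one would I blame storage and harvest everything again.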